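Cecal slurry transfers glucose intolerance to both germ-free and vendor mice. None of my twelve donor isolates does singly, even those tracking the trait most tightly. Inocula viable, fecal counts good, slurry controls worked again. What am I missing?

Your best bet is that the driver needs partners that both recipients lack. Slurry brings its own community, so its success doesn't show that those mice can respond to a lone isolate. I would rank the possibilities this way:

1. The strains may cooperate with each other or with uncultured donor organisms, for example by cross-feeding. Give all twelve together and, if that works, drop subsets to find the minimum.
2. The driver may be missing from your collection, since organisms that track a trait can be passengers. Compare your isolates with metagenomes from affected recipients, then culture what is absent using mucin or rumen fluid media and longer incubations.
3. You may have the right species but the wrong strain. Compare genomes with the donor reads and pick several fresh colonies per species.
4. Phages or metabolites in the slurry may contribute. Test a 0.22 µm filtrate, alone and with the pool.

Next, I would rescreen in donor-colony mice after an antibiotic has abolished their intolerance, since partners may survive there. Pilot vancomycin at 0.25 g/L in drinking water for two weeks. This is unproven for glucose intolerance, so confirm that it depletes your candidates, spares other taxa and keeps tolerance normal after withdrawal for your whole assay. Then stop the drug and gavage single isolates or the pool daily for eight days, with untreated and antibiotic-only donor-colony controls given vehicle.

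If no antibiotic durably suppresses the trait, compare vehicle, slurry, the twelve-strain pool, a sweep of everything growing on anaerobic slurry plates, and filtrate in germ-free mice. Keep diet and glucose testing unchanged, with several cages per group. If the sweep works and the pool fails, the missing member is culturable, so freeze some of that sweep to pick from.

If only slurry works, narrow it down by serial dilution, ethanol treatment for spore formers, or single antibiotics, and sequence recipients to see what disappears along with the trait.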